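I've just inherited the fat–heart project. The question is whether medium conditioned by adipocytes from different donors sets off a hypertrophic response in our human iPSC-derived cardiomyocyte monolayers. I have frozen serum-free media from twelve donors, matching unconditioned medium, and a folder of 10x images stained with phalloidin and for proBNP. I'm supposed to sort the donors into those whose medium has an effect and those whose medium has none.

What would justify "none"? These pictures can't, because the cells could triple their NPPA or NPPB mRNA and still look untreated. So I need qPCR for both genes after 24 hours with every donor's medium, over several differentiations. I'll include endothelin-1, plus 10 nM bryostatin-1 to represent a modest stimulus. "None" will require both controls responding and both upper confidence limits staying beneath a cutoff drawn from unconditioned-medium variability. I don't know how well experience with compounds carries over to conditioned media, so I'll compare images and transcripts as I go.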